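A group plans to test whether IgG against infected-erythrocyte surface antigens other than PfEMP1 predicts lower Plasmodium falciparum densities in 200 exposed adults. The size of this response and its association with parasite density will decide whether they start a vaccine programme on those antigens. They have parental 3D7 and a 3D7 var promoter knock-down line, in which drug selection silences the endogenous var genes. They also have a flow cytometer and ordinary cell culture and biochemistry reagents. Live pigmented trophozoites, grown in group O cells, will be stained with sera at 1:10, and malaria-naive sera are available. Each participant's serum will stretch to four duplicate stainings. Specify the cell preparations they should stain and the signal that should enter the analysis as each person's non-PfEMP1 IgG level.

The cytometer will report IgG bound to a red cell, whatever the antigen. On the knock-down line, that could include antibodies to RIFIN, STEVOR and other parasite proteins, antibodies to the erythrocyte itself, and antibodies to any PfEMP1 that escapes silencing.

Group O cells remove ABO reactivity, and a DNA stain lets uninfected cells in each tube supply that serum's remaining red cell background at no cost in serum. Intact cells exclude antibody from internal antigens, and naive sera show nonspecific sticking to infected cells.

Residual PfEMP1 is harder to dismiss. The var genes are still present, and silencing need not be complete. Exposed adults often have strong responses to PfEMP1, so at 1:10 a small remnant could supply much of the knock-down signal. Those antibodies could also track lower parasite density, producing both of the results that would launch the programme for the wrong antigens. Naive sera cannot reveal this, and parental minus knock-down binding estimates only the PfEMP1 that was lost.

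Mild trypsin treatment offers an independent way to remove it, because most PfEMP1 is very readily cleaved, whereas RIFINs generally need harsher digestion. Some other targets may be lost, and a resistant PfEMP1 variant could survive, but silencing and digestion together should leave little. For a vaccine decision, I prefer a somewhat conservative measure to one that may largely reflect the excluded antigen.

They should stain four stage-matched preparations in duplicate, namely parental and drug-selected knock-down trophozoites, each mock-treated or treated with about 10 micrograms per millilitre of trypsin and then inhibitor. Each person's value should be the fluorescence of trypsin-treated knock-down infected cells, minus that of uninfected cells in the same tube, minus the equivalent difference for naive sera. The parental pair checks that digestion worked, with treated parental binding expected to approach treated knock-down binding. The untreated knock-down shows how much signal was excluded, which should remain unassigned. I am fairly confident that this guards against mistaking PfEMP1 immunity for something new, though less sure how much trypsin-sensitive non-PfEMP1 response it will miss.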